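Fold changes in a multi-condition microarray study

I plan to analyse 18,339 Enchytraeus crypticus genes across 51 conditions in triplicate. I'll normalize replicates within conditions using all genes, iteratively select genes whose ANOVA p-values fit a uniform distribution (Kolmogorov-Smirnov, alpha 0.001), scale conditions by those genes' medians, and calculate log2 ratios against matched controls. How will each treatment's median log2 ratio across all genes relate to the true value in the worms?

Each median should lie close to the true value, measured relative to the worms' stable genes. It is not forced to zero, so a treatment that lowers most genes while sparing the stable set will give a negative median.

Normalizing with all genes is safe within a condition, where replicates should share an expression distribution. Between conditions, you scale using only genes with no detectable variation, which preserves an imbalance between induction and repression.

Could that subset be small or odd enough to create a shift itself? With a per-gene error of roughly 0.3 log2 units, even 500 genes would fix a scaling factor to roughly 0.02. You would need to retain only a few dozen for this noise to approach 0.1. Appreciable bias would require the selected genes to move together, keeping their proportions across all 51 conditions. For hundreds of unrelated genes, that essentially means a uniform change in RNA per cell, which arrays loaded with equal RNA do not measure anyway.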